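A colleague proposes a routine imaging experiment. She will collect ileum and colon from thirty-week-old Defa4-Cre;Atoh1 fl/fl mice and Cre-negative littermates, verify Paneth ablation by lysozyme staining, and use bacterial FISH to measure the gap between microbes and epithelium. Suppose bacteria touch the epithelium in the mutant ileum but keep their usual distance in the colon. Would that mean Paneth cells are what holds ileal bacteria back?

The usual reading takes a Paneth driver, absent lysozyme and a normal colon as proof of a Paneth-specific effect, but all three also fit a much larger defect. As these mice age, they lose every small intestinal secretory lineage while colonic specification remains intact. At thirty weeks she should expect that, so bacteria could be reaching an epithelium that lacks goblet cell mucus too.

She should add Alcian blue/PAS to the lysozyme staining of both regions in the imaged animals, using littermates matched for any disease genotype. Goblet cell loss only in the mutant ileum would show that the phenotype has broadened. Equal loss in controls would point to inflammation, age or failed staining. If goblet cells are normal, she should confirm normal enteroendocrine and tuft numbers too.

With all three intact, she can credit Paneth cells and corroborate the finding in a second, equally checked ablation model. With those lineages depleted, she should conclude that small intestinal secretory cell loss lets bacteria reach the epithelium.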